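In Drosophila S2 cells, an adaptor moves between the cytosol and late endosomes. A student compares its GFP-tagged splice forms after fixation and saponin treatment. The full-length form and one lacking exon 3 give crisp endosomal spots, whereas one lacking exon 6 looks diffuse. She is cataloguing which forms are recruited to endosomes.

**1. Is recruitment normal without exon 3?**

That is unresolved. Washing out cytosol can make weak recruitment look normal, even when another form looks diffuse.

**2. Is exon 6 required?**

That is also unresolved, because processing can erase real spots. These effects are inconsistent across proteins, so she should check every form before and after treatment.

**3. What should she measure?**

In live cells with similar, near-endogenous expression, she should outline endosomes using an independent marker, subtract background, divide endosomal GFP by whole-cell GFP, and compare each share with the full-length form's.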